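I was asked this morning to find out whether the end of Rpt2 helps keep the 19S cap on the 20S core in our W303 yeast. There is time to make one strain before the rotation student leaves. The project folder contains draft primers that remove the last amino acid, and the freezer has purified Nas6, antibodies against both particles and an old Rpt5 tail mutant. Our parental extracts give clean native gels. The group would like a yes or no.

Ordering those primers would probably earn us a false no. Losing one residue sensitizes Rpt3 or Rpt5 to Nas6, but the equivalent Rpt2 mutant shows no detectable dissociation even though that tail contributes. With only one strain to spend, I should remove all three residues of the HbYX motif. Will that leave me anything to measure? Yes, the full deletion is viable and retains enough 26S, so the gentler allele buys me only ambiguity.

Weakened particles can stay assembled until challenged. I'll make mutant and parental extracts in 1 mM ATP and 5 mM magnesium chloride, then add 0, 0.1 and 1 µM Nas6. ATPγS would mask the effect, so it belongs only in a separate protection control. On native immunoblots, I need doubly capped particles to fall and free 19S to rise against each strain's untreated lane.

The Rpt5 mutant will be my positive control, though I expect less from Rpt2. If the shift is faint, I can go up to 10 µM Nas6, which wild type tolerates.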